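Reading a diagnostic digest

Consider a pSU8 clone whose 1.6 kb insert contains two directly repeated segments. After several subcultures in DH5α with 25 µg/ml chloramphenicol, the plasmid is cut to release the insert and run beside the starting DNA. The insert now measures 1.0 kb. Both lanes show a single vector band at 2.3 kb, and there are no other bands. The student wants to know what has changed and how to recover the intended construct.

A digest that separates backbone from insert shows which part has changed size. In cat vectors with burdensome inserts, chloramphenicol can select host IS10 upstream of cat, adding 1.3 kb to the backbone while sparing the insert. That pattern calls for restarting at about 10 µg/ml. Here, however, the backbone remains 2.3 kb and the insert has lost 0.6 kb, so the ordinary reading is correct: this is a deletion, probably between the repeats. Sequence the junction, retransform the starting DNA, choose a full-length clone and minimise passages.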